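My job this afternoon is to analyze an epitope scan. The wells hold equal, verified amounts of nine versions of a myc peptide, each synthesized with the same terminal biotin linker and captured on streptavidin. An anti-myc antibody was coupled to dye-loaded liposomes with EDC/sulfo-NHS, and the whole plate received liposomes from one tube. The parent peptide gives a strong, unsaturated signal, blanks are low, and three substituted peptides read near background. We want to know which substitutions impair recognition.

These readings arise when antibodies on a liposome hold on to peptide through the washes, leaving dye in the well. Brightness therefore reflects both recognition and how much usable antibody the liposomes carry.

That second factor would worry me if I had several antibody variants, each put through its own EDC reaction. Even with identical lysines, a few substitutions can extinguish the signal, probably by changing how much protein attaches and how it sits. I would then need a common attachment site before comparing them.

But every well here was filled from one tube. Whatever coupling did to the antibody applies across the plate, and the parent peptide shows that the conjugate works. The peptides, which are what varies, never went through that reaction and are all anchored alike.

I'll proceed normally by subtracting the blank, averaging replicates and expressing each peptide as a percentage of the parent, with its spread. I'll report that the three substitutions impair recognition in this assay. These percentages describe multivalent binding, so I won't convert them to dissociation constants.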